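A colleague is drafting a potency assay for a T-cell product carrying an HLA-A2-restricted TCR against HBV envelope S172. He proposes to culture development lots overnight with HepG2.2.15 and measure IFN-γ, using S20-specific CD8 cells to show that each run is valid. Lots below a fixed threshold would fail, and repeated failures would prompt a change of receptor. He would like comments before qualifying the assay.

The main revision is to test the product on a second, unrelated target before any lot or receptor is rejected. HepG2.2.15 fails to stimulate some S172 TCRs, one of which is known to direct killing of infected HLA-A2-expressing HepaRG. As drafted, the assay could fail active material. The S20 control would make that failure look convincing, because S20-specific CD8 cells kill the line even when an S172 receptor misses it.

He should run a reference lot on S-transfected HLA-A2 HeLa, with matched cells lacking antigen. A HepG2 line making more envelope is also worth including, so that the candidate targets differ in antigen level as well as background. Killing should be measured too, since IFN-γ on that line is sometimes weak despite lysis.

A HeLa response leaves presentation by liver cells untested, so the reference lot also needs confirmation on infected HLA-A2 HepaRG.

I recommend setting the threshold only after choosing a target that this receptor specifically and reproducibly recognizes, and replacing the S20 run control with the confirmed S172 reference lot.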